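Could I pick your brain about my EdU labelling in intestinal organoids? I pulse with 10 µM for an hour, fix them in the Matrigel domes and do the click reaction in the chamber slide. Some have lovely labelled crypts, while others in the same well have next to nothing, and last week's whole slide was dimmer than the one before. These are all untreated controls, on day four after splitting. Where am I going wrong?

The likeliest culprit is Matrigel limiting access of the click reagents. After the pulse, release the organoids in cold recovery solution, fix in 4% PFA for 30 minutes, permeabilise in 0.5% Triton for 30 minutes, and click in suspension. Coat tips with BSA to limit losses.

The dim slide suggests ageing ascorbate additive. Make it fresh, add it last, and use the cocktail within 15 minutes.

Some variation may be real, since differentiated organoids have few cycling cells. To check, compare released and in-dome organoids using the same cocktail, then stain for Ki67. If release evens out the labelling, it was access. If released organoids lack both signals, try day three with fresh medium. If they have Ki67 but little EdU, use smaller domes and a two-hour pulse.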